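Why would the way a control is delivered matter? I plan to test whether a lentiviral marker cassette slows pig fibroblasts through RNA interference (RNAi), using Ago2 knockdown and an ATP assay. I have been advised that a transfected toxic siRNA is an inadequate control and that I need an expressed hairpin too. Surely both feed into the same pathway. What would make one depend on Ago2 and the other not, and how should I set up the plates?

The cause is unsettled. What happens, in human HCT116 colon cancer derivatives, is that Ago2 loss blocks transfected seed-acting siRNAs while lentiviral shRNAs stay toxic. Results differ between labs, so treat this as possible in pig cells and check it within your experiment.

Mammals have four Argonautes, and seed-based repression does not require Ago2's slicing activity. Sustained or high expression might let hairpins use the other three. Alternatively, the difference could lie in guide sequence or potency, or in extra hairpin toxicity unrelated to RNAi. Under any of these explanations, rescuing an siRNA cannot exclude RNAi for your cassette.

Start from these human-cell conditions, using a pool against pig Ago2 and seed-acting guides that are toxic to your fibroblasts:

1. Reverse-transfect 25 nM Ago2 or control pool into 150,000 cells per well in 24-well plates.
2. Transduce 48 hours later with 8 µg/ml polybrene. Separate wells get cassette or empty-vector virus at 50% by volume, or seed-acting or scrambled shRNA at MOI 3. That hairpin pair is the essential addition.
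3. Wait 48–72 hours, apply 2 µg/ml puromycin for 48 hours, and reseed in quadruplicate.
4. Alongside, reverse-transfect both backgrounds with 10 nM seed-acting or non-targeting siRNA.
5. Confirm Ago2 depletion by western blot 96 hours after step 1.
6. Follow confluency every 4–6 hours. Measure ATP 96 hours after step 4 for siRNAs and 120 hours after reseeding for vectors.

To separate delivery from sequence, use one guide in both formats, with a seed mutant of each. If the hairpin retains seed-dependent toxicity without Ago2, Ago2 loss cannot exclude RNAi in your fibroblasts. Even identically delivered hairpins can differ in Argonaute dependence, so a rescued control gives you evidence rather than proof.

Read the hairpin wells first. Count an unrescued cassette against RNAi only if those wells recover, and otherwise keep RNAi among your candidate causes.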